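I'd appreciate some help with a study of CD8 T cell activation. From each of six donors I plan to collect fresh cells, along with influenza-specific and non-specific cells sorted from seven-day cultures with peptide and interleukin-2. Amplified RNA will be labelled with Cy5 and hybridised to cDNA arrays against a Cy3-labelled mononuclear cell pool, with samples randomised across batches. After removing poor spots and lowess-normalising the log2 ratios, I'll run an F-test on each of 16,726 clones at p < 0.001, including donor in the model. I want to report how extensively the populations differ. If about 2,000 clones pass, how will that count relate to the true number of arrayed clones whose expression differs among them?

A threshold of p < 0.001 lets through about one in a thousand clones that do not really differ. With so many tests, chance hits are worth counting, but even if all 16,726 clones were unchanged, you would expect only about 17. Against 2,000 passing, that is a false discovery rate below roughly 1%. Having few donors does not raise that expectation if the model fits reasonably, and correlation among clones makes the number more variable without changing its average. Randomising across batches also guards against systematic technical differences.

The larger error runs the other way. Six donors leave about ten residual degrees of freedom, so this strict threshold will miss many modest or variable differences, especially in weakly expressed transcripts.

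Your count will therefore be almost entirely real and will very probably underestimate the true number, perhaps substantially. Report that about 2,000 clones, or 12% of those tested, differed at p < 0.001, with about 17 expected by chance, and describe this as a conservative measure of how extensively the populations differ.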